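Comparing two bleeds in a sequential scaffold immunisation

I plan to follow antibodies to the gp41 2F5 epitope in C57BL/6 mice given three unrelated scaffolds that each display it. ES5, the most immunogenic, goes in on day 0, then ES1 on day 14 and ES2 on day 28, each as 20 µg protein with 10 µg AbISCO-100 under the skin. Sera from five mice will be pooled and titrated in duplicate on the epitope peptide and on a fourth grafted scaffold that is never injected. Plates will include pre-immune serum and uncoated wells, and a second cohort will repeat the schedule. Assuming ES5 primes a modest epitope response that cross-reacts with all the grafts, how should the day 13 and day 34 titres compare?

The first thing to consider is T-cell help. Unrelated scaffolds share the B-cell epitope but probably few helper epitopes, so ES5-primed B cells may meet ES1 and ES2 without matching memory T cells. To abolish boosting, though, the new scaffolds would have to recruit almost no help of their own. Twenty micrograms of foreign protein in a strong saponin adjuvant should prime fresh helpers within about a week, and the expanded, cross-reactive B cells can present the new scaffold to them. I would expect a slower, smaller boost than with a shared carrier, with day 34 perhaps missing the peak after ES2. The ES1 injection will have had twenty days to act.

Titres could also rise from ES5 alone, because day 13 is early in a primary IgG response. Continued antibody production and affinity maturation could plausibly add a few-fold. That works in the same direction as boosting, and would undermine your interpretation mainly if the total rise were small. It is less likely to explain a tenfold or greater increase after two further adjuvanted doses of an epitope the primed cells recognise.

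Finally, a purification tag or linker shared with the fourth scaffold could contribute signal there. A parallel rise on untagged peptide would largely dispose of that concern.

I expect day 34 titres to be clearly higher than day 13 on both the peptide and the uninjected scaffold, with roughly tenfold as a working guess. The absolute titres may differ between the two coatings because they present the epitope differently. A rise on both would show that the cross-reactive epitope response grew over the schedule. If you also want to quantify how much ES1 and ES2 contributed, add a group given ES5 followed by adjuvant alone and bleed it on the same days.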